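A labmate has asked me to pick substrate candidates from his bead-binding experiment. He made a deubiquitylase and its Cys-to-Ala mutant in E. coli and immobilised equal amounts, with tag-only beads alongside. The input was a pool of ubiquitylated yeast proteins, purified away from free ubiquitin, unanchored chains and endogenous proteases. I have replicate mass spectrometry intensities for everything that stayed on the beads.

Most people would first rank by enrichment in mutant over wild type, and here I will too. That can fail in cells or lysates, where free ubiquitin may plug the mutant so that substrates turn up only with wild type. But his baits came from bacteria without ubiquitin, and his input supplies none in free form. I will keep proteins twofold above tag at a 5% false discovery rate, sort by bait-normalised log2(mutant/wild type), and send him the highest for cleavage assays.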